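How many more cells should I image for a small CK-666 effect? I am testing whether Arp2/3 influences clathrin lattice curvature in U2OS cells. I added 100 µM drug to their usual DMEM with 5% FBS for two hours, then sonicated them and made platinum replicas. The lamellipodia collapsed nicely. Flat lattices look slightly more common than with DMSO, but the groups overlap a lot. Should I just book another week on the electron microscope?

Look for branched actin beside the lattices in your existing images first. You will probably find plenty, because CK-666 leaves many networks standing in 2–10% serum, and collapsed lamellipodia cannot tell you what happened at the coats. More imaging would only measure a partial effect more precisely.

The biggest improvement is to repeat the experiment in low serum. Give attached cells roughly 18 hours in DMEM with 0.1% FBS. Follow that with 4 hours in L-15 containing 0.1% FBS and 200 µM CK-666 (4 µL of 100 mM stock per 2 mL), at 37°C with no added CO₂.

Take a 0.2% DMSO group through the same media, and keep a third group in 10% FBS. Judge the drug against the starved DMSO cells, since serum withdrawal makes flat lattices somewhat bigger and more numerous by itself.

At harvest, go straight into ice-cold buffer (100 mM PIPES-KOH at pH 6.9, 1 mM MgCl₂, 1 mM EGTA, 2 µM phalloidin), unroof with a one-second pulse, and fix immediately with 2% glutaraldehyde. Half a minute in warm, drug-free growth medium can bring branches back.

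Now score, for all three groups, the proportion of lattices contacting branched actin. You want networks in the controls and none at most treated lattices, although unbranched filaments will stay. If branching is still widespread, you cannot interpret a null result.

Only then tally flat, domed and spherical coats and their areas. Expect more and larger flat ones and fewer curved ones, and verify the enlargement by fluorescence in intact cells. For recovery, move both drug and vehicle coverslips into warm L-15 with 10% FBS and unroof at 30-second intervals.

These timings are workable rather than proven minimums, and the serum evidence is qualitative, so trust your own branch scores. Cytoplasmic rods may signal stress. Should cells lift off, drop the overnight step and try 100 µM for 4 hours in 0.1% FBS. If they cannot manage low serum at all, leave it in and call the inhibition partial.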